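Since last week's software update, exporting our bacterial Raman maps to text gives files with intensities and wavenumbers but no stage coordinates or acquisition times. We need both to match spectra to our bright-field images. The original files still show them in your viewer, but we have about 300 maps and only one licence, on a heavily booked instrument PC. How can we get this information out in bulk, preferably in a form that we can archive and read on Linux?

Your best route is probably to read the original files directly on Linux, which needs no instrument licence. Since the viewer still shows the coordinates and times, the information is intact and only the export has changed.

Copy the originals off the PC and try an open-source reader for your format. RosettaSciIO reads Renishaw WDF and Horiba LabSpec XML files, and renishawWiRE is another Python option for WDF. Metadata support varies, so test one map from before the update and one from after. Check the first and last coordinates and times against the viewer, using a non-square map to expose swapped axes. Also check whether positions are absolute or relative, and whether times are per spectrum or per map.

Once that works, loop over the folder and write one HDF5 file per map, containing wavenumbers, intensities, coordinates, times, units, time zone and source filename. Archive these with the untouched originals, bright-field images and script. A CSV index linking each map to its image will save you time later.

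If no reader handles your files, look in the export settings for a metadata option that the update may have reset, or try another format such as XML, HDF5 or MATLAB, where offered. Batch conversion or scripting, if your version has it, could then process all 300 in one overnight booking.

Failing that, send support one original, its faulty export and both version numbers, and request a converter or temporary offline licence for the previous version. That is safer than rolling back the PC that runs the instrument.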